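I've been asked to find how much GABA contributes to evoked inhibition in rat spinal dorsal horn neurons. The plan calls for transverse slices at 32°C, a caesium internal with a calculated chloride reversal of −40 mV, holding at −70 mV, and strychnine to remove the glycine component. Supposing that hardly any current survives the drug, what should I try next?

Stronger stimulation is tempting, but I'd still be judging two things at a single setting chosen for neither. Whichever responds poorly there will look scarce, however much is present. Enzymes that soften leaves get misranked like this: in one shared buffer, a capable enzyme that prefers acid can seem almost dead.

My shared setting is voltage. Current is conductance times distance from reversal, so if GABA reverses near −70 mV, I could dismiss a substantial input. In cochlear nucleus cells, even dialysed ones, GABA-A currents can reverse 10–15 mV below glycine currents and up to about 30 mV below the chloride calculation. Nobody knows why, and labs disagree, so for spinal cord this is only a suspicion to test.

I'll therefore measure both current-voltage relations in every cell. I'll step from −105 to +15 mV in randomized 10 mV increments, repeat in strychnine, and add gabazine to confirm complete block. After correcting voltages for junction potential and series resistance, I'll subtract the strychnine curve from the control to get glycine's. The zero crossings should show whether −70 mV hides anything, and I'll calculate GABA's share from the two slopes at −60 mV.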